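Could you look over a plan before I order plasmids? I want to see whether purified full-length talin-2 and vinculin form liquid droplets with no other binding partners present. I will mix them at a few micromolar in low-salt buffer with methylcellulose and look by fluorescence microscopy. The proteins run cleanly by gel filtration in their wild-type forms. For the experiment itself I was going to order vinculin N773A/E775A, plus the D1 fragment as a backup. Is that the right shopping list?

Order full-length human vinculin with five substitutions: N773A and E775A in the head, and K944Q, R945Q and K1061Q in the tail. Two separate contacts keep vinculin closed, and both must be broken for it to condense autoinhibited talin-2 unaided. Your double mutant loosens just one, so expect almost no droplets, however active it looks in binding assays. D1 is no backup, since it binds talin but probably cannot bridge the dimers. This holds for crowded, low-salt mixtures like yours. Keep wild-type vinculin as the negative control.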